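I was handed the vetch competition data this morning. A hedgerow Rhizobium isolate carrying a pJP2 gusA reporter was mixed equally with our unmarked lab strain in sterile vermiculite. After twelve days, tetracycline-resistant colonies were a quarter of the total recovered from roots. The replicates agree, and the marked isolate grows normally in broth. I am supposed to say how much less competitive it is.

First I need to measure how much of this isolate keeps its plasmid on vetch. I will inoculate it alone, harvest at twelve days, plate without tetracycline and patch at least 100 colonies onto it. The fraction that grows is r. I will also test after about 20 unselected generations in broth, though that cannot replace the plant value.

The par genes do not guarantee stability in a wild isolate, and neither normal growth nor tight replicates excludes loss. My raw index is one third. Yet if r were 0.5, the true share would be 0.25/0.5 = 0.5, a dead heat.

If r is near 1, the disadvantage stands. If it is lower, I will run strain-specific PCR on sensitive colonies from the mixture, since patching cannot tell cured cells from the lab strain. Without primers, I can approximate by dividing resistant counts by r before subtracting from totals. Then I divide corrected final odds by corrected starting odds.

Competing it against its parent would only confound loss with fitness cost. Heavy loss means repeating with a validated chromosomal marker.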